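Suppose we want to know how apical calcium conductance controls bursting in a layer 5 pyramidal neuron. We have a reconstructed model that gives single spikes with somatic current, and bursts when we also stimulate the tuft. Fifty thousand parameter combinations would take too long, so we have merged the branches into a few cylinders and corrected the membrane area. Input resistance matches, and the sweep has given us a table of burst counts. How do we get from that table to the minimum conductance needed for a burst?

Those counts come from two spike generators, somatic and apical, interacting along a cable. When we merged the branches, we shortened that cable. With too short a trunk, a pyramidal model can lose its calcium spikes and bursts even at high calcium conductance. A shortened Purkinje model loses tonic firing instead. So our threshold might reflect the geometry we created.

Before reading the table, compare both models at baseline. If a mode is missing, place one long, thin cylinder with active dendritic membrane between the soma and the merged apical tree. Piling on membrane load supplies no distance. Take the ratio of original to reduced dendritic area, and multiply the original dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by it.

Now vary the cylinder's length at our axial resistivity, updating that ratio, until single spikes, bursts and dendritic voltages all match. Go in both directions, because excessive length also abolishes bursts. This repair comes from one Purkinje model, so our comparison is essential. Then rerun the sweep and read off the threshold.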